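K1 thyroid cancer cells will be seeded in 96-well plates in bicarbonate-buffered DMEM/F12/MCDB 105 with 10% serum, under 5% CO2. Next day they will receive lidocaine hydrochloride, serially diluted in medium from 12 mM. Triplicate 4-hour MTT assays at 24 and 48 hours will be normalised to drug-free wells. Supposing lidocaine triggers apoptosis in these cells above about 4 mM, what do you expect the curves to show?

If these curves proved misleading despite healthy drug-free wells, the likeliest hidden step would be a change in the medium that tracks the dose. Lidocaine hydrochloride brings both acid and solute. With a pKa near 7.9, roughly a quarter deprotonates at pH 7.4, releasing about 3 mM of protons at the top dose. Against roughly 15 to 25 mM bicarbonate, with CO2 free to equilibrate, that lowers pH by around 0.1 unit. Osmolality rises by roughly 20 to 25 mOsm/kg, or about 8%. Substantial killing would require shifts several times larger, and near 4 mM both changes are only a third as big. Neither is a credible explanation for a large decline.

The other unseen step is the conversion of cell number into formazan. Millimolar lidocaine can slow proliferation and depress metabolism, lowering MTT reduction before cells die. This could move the shoulder and midpoint somewhat. Hiding the supposed apoptosis, however, would require survivors to increase their reduction severalfold, which is unlikely. Both assay times also allow ample time for apoptotic cells to lose activity.

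The curves should therefore stay near control at low concentrations, perhaps sag as 4 mM approaches, and then fall steeply to a small fraction of control at 12 mM. The midpoint should lie roughly between 4 and 8 mM, with the 48-hour curve probably lower and somewhat shifted to the left. Twofold dilutions will define that fall coarsely, with only 3, 6 and 12 mM spanning it. The decline will reflect real lidocaine toxicity, although MTT alone does not identify the mode of death.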